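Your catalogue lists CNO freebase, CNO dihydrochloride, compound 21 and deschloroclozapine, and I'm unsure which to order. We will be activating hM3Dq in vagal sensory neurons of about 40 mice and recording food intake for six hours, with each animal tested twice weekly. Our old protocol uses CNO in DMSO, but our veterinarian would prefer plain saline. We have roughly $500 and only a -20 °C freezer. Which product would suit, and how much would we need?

CNO dihydrochloride is the best fit, because it dissolves in saline and keeps the ligand your protocol already uses. I'd order 25 mg for a month at 1 mg/kg, or 50 mg at 3 mg/kg. Either should normally fit within $500, but check the current price.

Forty 30 g mice at 1 mg/kg need 1.2 mg per session, or about 10 mg over eight sessions. Multiply by roughly 1.2 to match your freebase dose, giving 12 mg of salt before waste.

1. Store the powder at -20 °C, dry and dark, and let the vial reach room temperature before opening.
2. Make solution fresh each test day at 0.1 mg/ml freebase equivalent, which gives 1 mg/kg at 10 ml/kg.
3. Sterile-filter it and check the pH and clarity, as the salt is acidic and can precipitate on standing.
4. Counterbalance with saline sessions and give CNO to mice lacking hM3Dq too, since some converts to clozapine.

The freebase usually needs DMSO. A water-soluble salt of compound 21 is the best alternative if you want to avoid clozapine conversion, though it needs its own dose pilot. Deschloroclozapine is more potent, but its excellent brain penetration offers little for vagal neurons.

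Read intake at one, two, four and six hours, since rebound eating can hide an early effect.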